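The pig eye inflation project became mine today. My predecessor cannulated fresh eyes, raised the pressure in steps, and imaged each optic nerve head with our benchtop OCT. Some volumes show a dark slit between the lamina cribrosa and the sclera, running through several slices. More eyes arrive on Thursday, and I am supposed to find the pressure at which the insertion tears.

I cannot equate darkness with tearing yet. Birefringent sclera alters polarization, so single-channel OCT can lose signal from intact tissue, slice after slice. For Thursday I need a system recording two orthogonal polarization channels with balanced references. From their complex signals, I will find each slit in |E1 + E2|², then view that very slice as |E1|² + |E2|², which is polarization-independent. If tissue appears, the slit was optical. If it stays dark and unshadowed, that supports a tear. The old slits go down as suspected tears, birefringence artifact not excluded.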